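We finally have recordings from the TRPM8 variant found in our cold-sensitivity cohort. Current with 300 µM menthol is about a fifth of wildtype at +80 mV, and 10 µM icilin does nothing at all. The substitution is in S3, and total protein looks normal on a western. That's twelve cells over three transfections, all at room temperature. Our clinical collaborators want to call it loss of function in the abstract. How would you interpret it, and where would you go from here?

I'd write "reduced menthol-evoked current and no detectable icilin response" for now. Partial loss of function is plausible, but S3 contributes to the ligand pocket, and substitutions there can abolish icilin responses while sparing cold activation. Check whether yours lies near N799, D802 or G805. Impaired gating or trafficking could also explain the result, since a western doesn't establish surface expression.

I'd do these in order, with wildtype alongside:

- Test cold, since that is your clinical question. Ramp from about 32 to 10 °C with a thermistor beside the cell, comparing threshold and current density. Calcium imaging is a reasonable fallback.
- Run voltage steps from -100 to +200 mV without agonist at a fixed temperature. A right-shifted activation curve points to altered gating.
- Measure menthol responses from 10 µM to 1 mM, because one concentration can't separate lower potency from a lower maximum.
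- Use surface biotinylation to check trafficking.

Before reporting the icilin result, confirm that wildtype responds in identical solutions. Icilin needs intracellular calcium, so strong pipette buffering can suppress it.

If cold responses are also reduced, "partial loss of function in vitro" is justified. If they are normal, call it an agonist-selective defect. For heterozygous carriers, follow up by coexpressing wildtype. Also check the direction of their phenotype, since losing TRPM8 function should blunt cold sensation.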